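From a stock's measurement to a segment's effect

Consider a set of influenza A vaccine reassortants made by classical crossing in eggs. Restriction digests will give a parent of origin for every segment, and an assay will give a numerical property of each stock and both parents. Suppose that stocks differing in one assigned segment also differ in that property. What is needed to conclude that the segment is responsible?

An assay responds to everything in a stock, whereas a digest samples a few restriction sites. Two things can escape it. Nearly all these reassortants have amino acid differences from their parents, probably through selection in eggs. Occasionally, a segment typed as one parent's also shows the other's version on sequencing. Each alternative has to be addressed.

1. Passages can differ, so sequence the one you assayed, alongside your actual parental stocks. Any segment could affect the phenotype, so cover all eight and record every amino acid change.

2. Two templates give overlapping Sanger peaks where they differ. Inspect the raw traces at sites distinguishing the parents. Both alleles at several sites along a segment mean that the sample is mixed.

3. Handling can also mix templates, so repeat with freshly extracted RNA and a no-template control. If the signal remains, try plaque purification first, then genotype and phenotype several subclones.

4. A small minority can hide under a clean trace. Sequence known parental mixtures to measure your detection limit.

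5. Work out whether such a minority could matter. Let A be the assigned parent's value, B the other parent's, and f the hidden fraction. For an additive readout on a linear scale, observed = (1 − f)A + fB. Rearranging gives f = (observed − A)/(B − A). With a clean trace, dismiss mixture only if f clearly exceeds your limit. Do not use this calculation for growth assays in which a rare population can take over.

6. Subclones inherit their founder's mutations, so their agreement cannot separate those mutations from the segment. Add independently derived reassortants, and sequence them, since separate crosses often share mutations as well.

Credit the segment if the phenotype follows it across these verified clones. If the phenotype tracks a mutation or a second population instead, withdraw the attribution.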